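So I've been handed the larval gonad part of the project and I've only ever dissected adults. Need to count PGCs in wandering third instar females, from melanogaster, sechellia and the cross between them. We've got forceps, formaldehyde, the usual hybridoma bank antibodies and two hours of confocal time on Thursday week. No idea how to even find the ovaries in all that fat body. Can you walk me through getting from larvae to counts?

First borrow a polyclonal anti-Vasa that stains both species. The hybridoma bank's rat monoclonal misses simulans Vasa, so may miss sechellia's too. Hybrids aren't necessarily safe, since melanogaster Vasa can appear late in adult melanogaster/simulans ovaries. Your larvae may differ, so co-stain some hybrids with both antibodies.

Leave the ovaries in the fat body until mounting. Pick females by their lack of large, clear testes. In PBS, remove the head, invert the larva and pull out the gut. Each ovary is a tiny clear ball in the lateral fat body, about two thirds back.

Fix in 4% formaldehyde for 20 minutes, wash in PBS with 0.3% Triton, and block. Stain overnight at 4°C with the polyclonal (try 1:500) and mouse 1B1 (about 1:20, as for the rat monoclonal), then add secondaries and DAPI for two hours. Tease the ovaries out in mountant and use coverslip spacers.

Take 1 µm stacks at 40x and count Vasa-positive cells with Fiji's Cell Counter, expecting roughly 100 in melanogaster.

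Cross melanogaster virgins to sechellia males immediately (hybrid males die as larvae, but sex them anyway), and test the staining on both parents this week.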